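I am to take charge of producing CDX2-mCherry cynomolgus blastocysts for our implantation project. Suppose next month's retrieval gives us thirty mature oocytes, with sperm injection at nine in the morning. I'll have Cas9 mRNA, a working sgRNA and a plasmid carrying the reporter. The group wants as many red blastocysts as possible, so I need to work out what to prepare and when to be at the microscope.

I need to be at the microscope at three that afternoon, while the embryos are still zygotes. My mouse habit would be to wait for two cells, because that improves knock-in in mice. In cynomolgus embryos with this reporter, it gives a much lower share of positives. Four-cell injection is lower again, even if I inject every blastomere, so moving closer to the monkey's later genome activation buys me nothing. A short G2 or closed chromatin might explain the poor four-cell yield, as might damage or mosaicism, but none of these would change my schedule.

The other large gain comes from knocking down POLQ with CasRx. POLQ-dependent end joining shares its resection step with homology-directed repair, and removing the RNA for a while adds around 25 percentage points to the positive rate in these embryos. The gene itself stays intact. That puts CasRx mRNA and four POLQ guides on this week's order.

Here is my sequence of work.

1. Ahead of the retrieval, I'll amplify the reporter by PCR as a linear donor, with about 800 bp of homology on each side, and purify it.
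2. On the day, I'll make 10 µl of RNase-free mix. It needs Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl, donor at 100 ng/µl, CasRx mRNA at 100 ng/µl and each of the four POLQ guides at 50 ng/µl.
3. Six hours after sperm injection, I'll pick out the eggs with two pronuclei and give each 1–3 pl.
4. I'll grow them in HECM-9 at 37 °C under 5% CO2, adding 5% FBS from the eight-cell stage.
5. I'll score the blastocysts for red fluorescence, which leaves them available for the implantation work.

I'm reserving the rig for 15:00 on retrieval day, and every normally fertilized egg will get the complete mix then.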